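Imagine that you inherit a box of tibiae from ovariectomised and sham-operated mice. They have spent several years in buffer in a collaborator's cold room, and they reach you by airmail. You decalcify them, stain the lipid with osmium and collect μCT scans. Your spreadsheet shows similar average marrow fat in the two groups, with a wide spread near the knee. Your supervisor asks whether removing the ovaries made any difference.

Before you answer, remember that osmium can only report fat that stayed in the bone. In old, flown specimens, the proximal wall may split and let marrow out. A fatty tibia then reads as lean, and a real effect can vanish.

Would dividing by marrow volume rescue you? No, because the emptied cavity stays in the denominator. Would a bright distal end reassure you? It shouldn't, because distal fat is typically spared.

So go back to the slices, blinded, with the cortex visible and no interpolated contours to bridge a gap. Call each bone intact or ruptured, looking for a broken wall with lost marrow and ignoring narrow vascular canals. Tally ruptures in each surgical group. Within each group, compare the two classes by region, expecting lower proximal and total fat in ruptured bones but similar distal fat. Then answer your supervisor using only intact bones for proximal and total fat.

The evidence blaming storage or flying is thin and cannot separate them. Still, next time, process promptly and scan before shipping.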